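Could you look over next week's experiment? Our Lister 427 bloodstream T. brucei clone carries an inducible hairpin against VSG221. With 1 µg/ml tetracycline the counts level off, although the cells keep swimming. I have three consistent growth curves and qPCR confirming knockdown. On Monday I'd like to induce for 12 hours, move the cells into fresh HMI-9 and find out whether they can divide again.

An arrest like this can saturate at hundreds of times less inducer than you use. The surplus adds to carryover, which could sustain silencing and make the block look permanent.

Spend Monday on a titration instead, using doxycycline. Although it binds the repressor more tightly, around 300 pg/ml can arrest fully and still wash out adequately. Tetracycline takes roughly 2 ng/ml and is said to be less consistent, though that difference is unquantified and your clone may need other doses.

1. Using tetracycline-free serum, run 0, 0.03, 0.1, 0.3, 1 and 3 ng/ml doxycycline beside your usual induction.
2. Take the lowest dose that matches full arrest in every repeat.
3. Pulse 3×10^5 cells/ml for 12 hours, pellet, wash in 20 ml medium and resuspend with selection drugs only.
4. Track counts and VSG221 mRNA for at least three days, allowing for about a day's lag.

At the wash, also plate tenfold dilutions beside washed, uninduced cells, since only a minority may recover. Finally, confirm that the regrown cells arrest again in 1 µg/ml tetracycline.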